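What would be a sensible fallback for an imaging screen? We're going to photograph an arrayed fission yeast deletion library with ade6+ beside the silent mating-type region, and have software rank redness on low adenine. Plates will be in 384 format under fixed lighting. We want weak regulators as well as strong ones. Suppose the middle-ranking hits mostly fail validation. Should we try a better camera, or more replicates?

**Best answer.** Both would improve precision, but you are looking for modest changes in an output that many genes may influence. If a mutant shifts that output by another route, the shift is real and repeatable, and measuring it better only makes you more confident in the wrong strain.

Redness depends on pigment formation and storage as well as on ade6+ expression. Your middle ranks may therefore be crowded with pigment mutants. This is probably why, for a pericentromeric reporter scored by eye, intermediate colour is only about a quarter as rich in known silencing genes as intermediate growth without adenine, even though the two do similarly for strong defects. Your site and your software are both different, so treat that as a lead to check.

I would try adenine-free plates next. Pin quadruplicates on PMG with wild type and with strong and mild mutants known to affect your locus. Start with five days at 32°C, adjusting until the mild one pulls clear of wild type. Divide growth into four classes, do likewise for redness, and calculate the fraction of known regulators in each. If growth has the advantage at your site, it should show in the intermediate class. If it does, validate everything in the two highest growth classes, without a redness threshold or any slots held for the software's favourites.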